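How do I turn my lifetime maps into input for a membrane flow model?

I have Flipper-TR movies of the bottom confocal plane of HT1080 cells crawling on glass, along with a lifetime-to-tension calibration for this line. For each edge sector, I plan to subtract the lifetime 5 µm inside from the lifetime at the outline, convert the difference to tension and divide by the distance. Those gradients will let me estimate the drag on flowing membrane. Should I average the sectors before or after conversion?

Best answer: Fix the gradients first, or your drag estimate will inherit their error. Membrane attached to glass reads about 0.25 ns below free membrane. Your outline pixels include free membrane curving upward, which best explains a 1–2 µm high-lifetime rim that needs no actin activity. Your model would treat that rim as a steep, actin-driven gradient. The 5 µm reference is also too close, because protrusive tension declines roughly linearly over about 10 µm.

Build the input this way:

1. Sort sectors into advancing, quiet and retracting, with cutoffs at ±0.2 µm/min.
2. Bin lifetime by distance d from the outline, to at least 10 µm.
3. Profile similarly shaped cells, ideally micropatterned, after arresting actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The rim ends where this curve flattens.
4. Compute Δτ(d) = τ_untreated(d) − τ_arrested(d), and fit its slope beyond the rim.

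Only then apply your calibration, averaging within each velocity class. If you lack matched controls, fit the untreated profiles without their outer 2 µm.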